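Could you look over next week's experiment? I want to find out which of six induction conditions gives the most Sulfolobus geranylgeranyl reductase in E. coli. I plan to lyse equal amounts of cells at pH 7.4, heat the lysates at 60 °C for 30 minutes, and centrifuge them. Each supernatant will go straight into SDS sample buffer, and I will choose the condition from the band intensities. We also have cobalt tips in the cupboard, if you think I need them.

Heating is a good choice for this job. The trouble with heat-enriched preparations of this reductase comes when they are acidified for an activity assay, where they can largely precipitate for reasons still unknown. Your samples go directly from neutral supernatant into SDS buffer, so they never meet that step, and heat enrichment is sound for an expression gel.

Treat all six lysates identically, load equal volumes beside an empty-vector control, and compare the reductase bands. Leave the cobalt tips in the cupboard and pick the condition with the strongest band.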